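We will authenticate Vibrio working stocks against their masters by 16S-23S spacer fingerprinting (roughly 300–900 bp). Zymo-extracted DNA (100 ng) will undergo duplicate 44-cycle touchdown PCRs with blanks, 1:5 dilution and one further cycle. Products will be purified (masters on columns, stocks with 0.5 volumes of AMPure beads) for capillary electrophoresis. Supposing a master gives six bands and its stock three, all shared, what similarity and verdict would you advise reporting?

Three shared bands give me a Dice similarity of 2 × 3/(6 + 3), or 67%, and a Jaccard similarity of 50%. Before interpreting that, I need to ask why the stock has only lost bands.

Extraction or PCR variation could remove a faint band, but with equal template and agreeing duplicates I doubt it would remove half the pattern.

The cleanup worries me much more. Columns retain the whole 300–900 bp range, whereas AMPure at 0.5 volumes selects by size, losing most DNA below roughly 500–700 bp. That cutoff sits inside the fingerprint, so an identical stock would show only its master's longer bands. Duplicates would agree because both suffer the same loss.

I would report the comparison as invalid because of unequal purification, with no authentication verdict, and would not present 67% as strain similarity. The stock most likely matches, especially if the missing bands are the three shortest, but discarded fragments could also have concealed differences. I would purify leftover or fresh PCR products identically, using columns or 1.8 volumes of beads for both, and expect six shared bands and 100% similarity if the stock is authentic.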